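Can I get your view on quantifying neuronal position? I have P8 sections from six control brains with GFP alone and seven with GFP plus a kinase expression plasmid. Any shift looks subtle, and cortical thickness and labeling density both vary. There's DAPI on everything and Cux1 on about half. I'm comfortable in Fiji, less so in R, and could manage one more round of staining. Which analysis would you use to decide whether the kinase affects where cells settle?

I'd measure each neuron's relative depth and compare the groups with one mean per brain. Relative depth corrects for cortical thickness and retains subtle shifts that bins can hide, while using the brain as the replicate stops densely labeled animals from dominating.

- Choose about three sections per brain, matched for cortical area and rostrocaudal level, and blind the filenames. A few hundred cells per brain is usually plenty.
- In Fiji, trace the pia and white matter border on DAPI. Mark every GFP soma with the Multi-point tool in a full-depth strip about 300 to 500 µm wide.
- Make a 32-bit distance map from each border and measure your points on both. Relative depth is the distance to the pia divided by the sum of the two distances.
- Plot all 13 brain means, run Welch's t-test, and report the difference with its 95% confidence interval. Prism or a spreadsheet will do.

Also plot each brain's cumulative depth distribution, which shows whether all cells shift or a minority lag behind. If you expect stranded cells, the fraction below layer 4 is a better primary measure, but choose before unblinding. Avoid a Kolmogorov-Smirnov test on pooled cells, since it greatly overstates significance. A mixed model in R would add little unless sampling is very uneven.

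I'd spend the staining round completing Cux1, with a few previously stained brains included to check batch consistency. Position within the Cux1 band helps when layer proportions vary, and deep GFP cells that remain Cux1 positive suggest misplacement with upper-layer identity intact.

Before believing a small shift, color the points by litter and plot mean depth against labeling density. Slight differences in age at electroporation can mimic a phenotype, so include litter as a factor if both groups occur within litters. If they came from separate litters, confirm any effect in littermates.

If the kinase plasmid is much larger than the GFP plasmid, the deepest green cells may lack it and dilute a real effect, because larger plasmids tend to favor later-born, superficial neurons. Still score all GFP cells in both groups, since selecting kinase-positive cells could create a false upward shift.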